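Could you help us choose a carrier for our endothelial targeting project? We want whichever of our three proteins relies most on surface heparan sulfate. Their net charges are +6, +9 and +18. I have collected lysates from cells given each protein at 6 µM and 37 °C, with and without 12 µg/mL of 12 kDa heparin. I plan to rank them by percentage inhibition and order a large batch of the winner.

Hold the order, because that single dose could misrank them. When protein exceeds the binding sites on long heparin, uptake can climb severalfold, probably through endocytosed aggregates. Your best candidate could look the worst.

Your chains are at 12/12 = 1 µM, giving six proteins per chain. Capacity is roughly 55 divided by protein charge, so about nine, six and three, respectively. The +18 protein is in excess, and none is safely in the competition range.

Start competition controls at one third of capacity, which requires 24, 36 and 72 µg/mL. Above all, titrate each protein from 2 to 150 µg/mL, with a heparin-free reference, before committing replicates. These thresholds are thinly supported, labs disagree, and a small dose sometimes inhibits strongly.

Check unfiltered low-dose and high-dose mixtures and protein alone by dynamic light scattering. Attribute any rise to aggregate uptake if particles accompany it, a 20-residue heparin fragment fails to reproduce it, and it becomes inhibition when both arms are held at 4 °C.

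Then compare candidates under excess heparin, and confirm your choice on heparinase-treated cells.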